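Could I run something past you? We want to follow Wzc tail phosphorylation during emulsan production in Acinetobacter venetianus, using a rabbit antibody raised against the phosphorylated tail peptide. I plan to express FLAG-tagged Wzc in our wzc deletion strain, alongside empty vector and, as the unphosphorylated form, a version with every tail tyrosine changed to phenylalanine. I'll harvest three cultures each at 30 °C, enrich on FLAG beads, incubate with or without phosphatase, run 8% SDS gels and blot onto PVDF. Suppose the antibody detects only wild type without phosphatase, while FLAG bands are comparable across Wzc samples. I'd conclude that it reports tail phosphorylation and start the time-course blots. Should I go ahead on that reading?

Your tyrosine-to-phenylalanine mutant would be ambiguous on its own. It removes the tyrosine hydroxyls as well as the phosphates, so an antibody that recognized the ordinary, unphosphorylated tail could also fail to bind it. The phosphatase-treated wild type resolves this, because it retains the native sequence and still loses the signal. Together, the two controls show that binding depends on both phosphate and the tail tyrosines.

Protein loss during the phosphatase incubation could mimic dephosphorylation, but the comparable FLAG bands argue against that, as well as against poor expression of the mutant. A contaminating protease would have to clip the tail selectively while leaving the tagged band essentially unchanged, which is a much less likely explanation. The matched incubation without enzyme covers handling losses, and the empty vector argues against an unrelated protein binding to the beads.

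The antibody might also recognize phosphotyrosine in other sequences. That matters little for FLAG-enriched Wzc, where the blank mutant lane points to the tail as the source. Likewise, the mutant may disturb Wzc assembly or emulsan export, but you are using it only as a blotting control, so its physiology does not need to be normal.

Finally, the tail has several tyrosines, and the antibody may favour particular phosphorylation patterns. Its signal relative to FLAG therefore tracks the phosphorylated epitope, without giving the number of phosphates per molecule or identifying individual sites. Your proposed conclusion claims neither of those things.

I would go ahead with the time-course blots as planned. Given the pattern you describe, I am quite confident that the antibody reports Wzc tail phosphorylation in these enriched samples, and the risk that it is merely detecting the unmodified tail or differences in protein amount is low.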